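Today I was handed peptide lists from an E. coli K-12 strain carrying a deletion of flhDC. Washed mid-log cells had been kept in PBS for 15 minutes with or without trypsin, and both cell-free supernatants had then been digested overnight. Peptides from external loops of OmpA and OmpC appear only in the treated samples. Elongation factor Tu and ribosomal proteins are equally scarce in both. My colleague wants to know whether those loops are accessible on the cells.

I will compare against the control as usual and report those loops as accessible to trypsin. I would hesitate if these were soluble exported proteins, such as FlgM from motile cells, because protease can alter their release or recovery and leave even a digested control empty. But deleting flhDC means that no flagellar export apparatus is built, so that route is absent. My hits are established outer membrane proteins, and the lysis markers give no reason to suspect extra leakage. The ordinary reading holds, and I can send the answer today.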